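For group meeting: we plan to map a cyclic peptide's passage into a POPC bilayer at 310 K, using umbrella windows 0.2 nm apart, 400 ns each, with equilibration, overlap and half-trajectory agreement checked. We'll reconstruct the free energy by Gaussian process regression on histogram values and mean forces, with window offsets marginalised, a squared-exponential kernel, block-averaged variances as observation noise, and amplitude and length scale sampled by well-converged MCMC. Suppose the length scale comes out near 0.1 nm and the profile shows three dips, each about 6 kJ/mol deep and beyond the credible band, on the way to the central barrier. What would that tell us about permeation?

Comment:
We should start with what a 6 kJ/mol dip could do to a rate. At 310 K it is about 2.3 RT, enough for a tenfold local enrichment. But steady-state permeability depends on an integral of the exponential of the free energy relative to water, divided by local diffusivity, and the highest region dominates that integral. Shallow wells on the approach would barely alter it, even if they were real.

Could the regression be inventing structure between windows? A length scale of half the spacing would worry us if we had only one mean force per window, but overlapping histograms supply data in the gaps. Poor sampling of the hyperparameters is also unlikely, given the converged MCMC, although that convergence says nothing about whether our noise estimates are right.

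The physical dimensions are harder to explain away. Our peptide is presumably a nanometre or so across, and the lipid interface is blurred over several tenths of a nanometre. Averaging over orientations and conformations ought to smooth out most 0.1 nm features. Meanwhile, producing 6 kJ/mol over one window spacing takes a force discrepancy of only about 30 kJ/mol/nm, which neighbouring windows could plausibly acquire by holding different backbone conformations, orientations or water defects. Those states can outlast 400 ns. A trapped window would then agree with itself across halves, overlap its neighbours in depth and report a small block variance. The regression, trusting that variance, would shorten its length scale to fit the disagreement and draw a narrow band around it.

Would perfect sampling remove that danger? Even exact variances describe only sampling error, whereas the residuals also contain numerical error and whatever one squared-exponential kernel cannot represent. With the noise fixed, the fit can absorb those only by bending more sharply. Longer runs would shrink the variances and leave the mismatch in place.

We would therefore infer no stepwise permeation from these dips, since they may be overfitting. We'll refit the existing data with one unknown noise variance for histogram values and another for mean forces, sampled alongside amplitude and length scale. If the noise rises above the block estimates, the length scale grows and the dips fade, the fixed noise was probably responsible. Dips that survive and also appear in WHAM would deserve physical interpretation.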